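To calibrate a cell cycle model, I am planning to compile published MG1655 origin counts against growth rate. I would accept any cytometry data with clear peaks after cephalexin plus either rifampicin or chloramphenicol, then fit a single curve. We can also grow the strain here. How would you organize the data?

Separate them by drug, or your model may fit treatment differences as biology. Chloramphenicol can count around a quarter higher, clear peaks notwithstanding. Initiation may linger in chloramphenicol, or rifampicin may abort newly started rounds.

The discrepancy is inconsistent across laboratories, so avoid a blanket conversion. Split three of your own cultures between the drugs, both with cephalexin, and compare means to learn whether they are interchangeable under your conditions. For the published values, calibrate on complete rifampicin runouts, say so, and fit the chloramphenicol entries separately.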